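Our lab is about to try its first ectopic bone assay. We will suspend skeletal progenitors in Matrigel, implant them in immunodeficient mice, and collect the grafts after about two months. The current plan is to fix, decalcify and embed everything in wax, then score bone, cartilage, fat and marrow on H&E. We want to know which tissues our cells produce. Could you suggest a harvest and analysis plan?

The most valuable change is to keep some tissue out of wax. Processing dissolves lipid, leaving adipocytes as empty circles, and pockets of persisting gel can look just the same. H&E alone could therefore give you a fat score for a graft containing none.

Divide the harvest three ways.

1. Freeze a portion for Oil Red O.
2. Embed another for H&E and perilipin. Carry known adipose tissue through both procedures. Score adipocytes only where perilipin outlines the spaces and lipid staining agrees. Describe spaces negative for both as non-adipocytic, probably residual matrix.
3. Dissociate a fresh portion and look for lineage-negative, Sca-1-positive, c-Kit-positive progenitors by flow cytometry.

Crowded cavities may be inflammatory, so also require erythroid and other blood precursors, megakaryocytes and sinusoids before scoring them as marrow-like. A functional niche claim would need long-term reconstitution.

Add harvests at one to two weeks and at four weeks to catch transient cartilage and see whether inflammation subsides. Finally, co-stain donor and tissue markers to establish which tissues your cells made.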